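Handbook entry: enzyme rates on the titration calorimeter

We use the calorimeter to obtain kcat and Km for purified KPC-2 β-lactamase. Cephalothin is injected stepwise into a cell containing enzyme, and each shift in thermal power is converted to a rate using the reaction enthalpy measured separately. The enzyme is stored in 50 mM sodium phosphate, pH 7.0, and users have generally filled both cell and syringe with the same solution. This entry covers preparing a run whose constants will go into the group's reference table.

1. Dialyse the enzyme out of phosphate and into 10 mM HEPES with 150 mM NaCl. This step matters most. Phosphate competes with substrate for KPC-2, with a Ki near 7 mM, so Km,app = Km(1 + [phosphate]/Ki). At 50 mM, expect Km to be up to about eightfold too high and kcat to change little. Inhibitor IC50 values also rise severalfold. Matching cell and syringe reduces mixing heats but leaves this competition intact.

2. For 500 mL of running buffer, dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, and adjust to pH 7.0 with NaOH at the cell temperature. Keep HEPES dilute, because it too raises Km at high concentration.

3. Prepare enzyme and substrate in that batch, keeping residual phosphate below 0.5 mM. This holds the predicted bias under 10%.

4. Remeasure the reaction enthalpy, because it includes the heat of buffer protonation. Confirm that the pH holds through a run, since hydrolysis releases acid.

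5. To check for interference, prepare 10, 25, 50 and 100 mM buffer at the same pH. Add NaCl to equalize I = ½Σcz², where c and z are each ion's concentration and charge, counterions included. Otherwise, salt effects will be confused with inhibition.

6. Record replicate saturation curves in each solution. A single curve cannot expose competition, because it remains hyperbolic.

7. Fit all rates together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. Compare this with mixed inhibition using an extra-sum-of-squares F-test.

8. Inspect the separate fits too. Rising Km with steady kcat indicates competition, so work well below the fitted Ki.

9. Enter buffer identity, concentration and salt in the table, because constants are comparable only when these match. Mark any values measured in phosphate as apparent.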